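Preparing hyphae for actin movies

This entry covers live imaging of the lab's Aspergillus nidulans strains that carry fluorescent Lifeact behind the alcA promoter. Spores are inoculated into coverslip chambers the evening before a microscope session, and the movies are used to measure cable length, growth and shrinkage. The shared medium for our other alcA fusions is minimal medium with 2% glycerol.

1. Leave out the glycerol. It suits GFP-tropomyosin, but produces enough Lifeact to stabilize cables and make elongation roughly six times slower.
2. Use minimal medium with **2% threonine and 0.01% glucose** for overnight growth at 28°C and for imaging. Slightly repressed induction gives less Lifeact than glycerol, largely restoring dynamics.
3. Vary the glucose slightly for each new strain and select the faintest trackable signal, because the recipe is only sparsely validated.
4. Confirm rates of about 0.4–0.6 µm/s. Long, sluggish cables indicate excess probe and call for a little more glucose.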